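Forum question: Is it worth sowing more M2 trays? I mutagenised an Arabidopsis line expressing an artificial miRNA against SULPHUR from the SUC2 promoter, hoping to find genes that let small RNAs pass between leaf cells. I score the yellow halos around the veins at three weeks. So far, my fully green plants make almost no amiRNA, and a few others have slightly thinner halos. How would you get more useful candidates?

Best answer: Those halos arise by two routes. The amiRNA spreads locally, but it also enters the phloem of older leaves, mostly through primary plasmodesmata, and unloads in young ones. A mutant with defective secondary plasmodesmata can therefore keep its halos, however many trays you sow.

I would rebuild the reporter with the epidermal ATML1 promoter. The epidermis has little chlorophyll, so bleaching then requires passage through secondary plasmodesmata into the mesophyll. Pick a pale, fertile, single-locus line, and check that P19, which traps small RNA duplexes, reduces bleaching when expressed in mesophyll, while binding-defective P19 does not.

Mutagenise that line and look for partly regreened blades, scoring chlorotic area over rosette area against the parent. Ideally, SULPHUR stays silenced in isolated epidermis. Before binning a plant for having less amiRNA, divide its mesophyll level by its epidermal level. A ratio below the parent's suggests impaired movement.

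The evidence for this design comes from very few mutants, so cross your thin-halo plants to the new line and see whether their phenotype becomes clearer.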